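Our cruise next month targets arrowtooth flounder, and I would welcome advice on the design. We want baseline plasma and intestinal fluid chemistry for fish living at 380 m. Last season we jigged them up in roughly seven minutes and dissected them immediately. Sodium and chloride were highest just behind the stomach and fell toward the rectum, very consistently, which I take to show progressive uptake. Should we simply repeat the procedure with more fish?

More fish caught that way would share the same bias. Your gradient may be seawater pressed into the gut during ascent, which can apparently happen within minutes even in fish lacking a swim bladder. Look for low anterior Mg²⁺ and osmolality well above plasma.

This time, keep most flounder alive in aerated seawater as cold as their habitat, and get your baseline from them. Recovery time is poorly defined, so sample between nine days and several weeks until readings hold steady, with no feeding or handling during the final four days. Report immediate dissections separately as post-capture values.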